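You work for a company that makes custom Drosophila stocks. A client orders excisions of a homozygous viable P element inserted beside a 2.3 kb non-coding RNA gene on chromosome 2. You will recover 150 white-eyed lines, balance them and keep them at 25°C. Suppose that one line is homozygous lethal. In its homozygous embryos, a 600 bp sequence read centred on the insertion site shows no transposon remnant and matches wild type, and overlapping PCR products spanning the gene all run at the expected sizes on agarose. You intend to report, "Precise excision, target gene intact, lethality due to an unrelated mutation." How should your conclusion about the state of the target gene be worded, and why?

I normally trust a read across the insertion site because excision damage usually starts at the break, leaving a transposon fragment or deleting flanking DNA. That test works well for sorting ordinary excisions. Here, though, I am certifying a whole gene, in a line singled out because it died, so I have selected for something unusual.

How much have I actually read? A 600 bp sequence centred on the site extends about 300 bp each way. Since the element sat beside the gene, at least 2 kb of its 2.3 kb remains unsequenced. The overlapping products argue against a sizeable deletion, insertion or inversion breakpoint within it. A balancer chromosome could supply misleading normal bands, but these embryos are homozygous, and maternal RNA will not template genomic PCR.

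What agarose cannot show is a substitution or the loss of a few bases. Could one lie beyond a clean junction? Repair after excision can involve resection and error-prone resynthesis of flanking DNA, and an element can hop locally and leave again, depositing a small footprint. Neither is demonstrated here, but both could pass my tests. A non-coding RNA has no reading frame to disrupt, which makes small changes less threatening, although its folding or processing could still depend on a few nucleotides.

A lethal elsewhere on chromosome 2 remains the likelier explanation, and one among 150 lines is unsurprising. Still, I have not mapped it. Nor does the viable parent show that the gene is dispensable, since the neighbouring insertion may have left it working.

I will report: "Wild-type sequence restored across 600 bp at the insertion site. No size change detected across the target gene by PCR; small mutations in its unsequenced portion are not excluded. Cause of lethality undetermined." I think the gene is probably normal, but these data cannot certify it as intact or the lethality as unrelated.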